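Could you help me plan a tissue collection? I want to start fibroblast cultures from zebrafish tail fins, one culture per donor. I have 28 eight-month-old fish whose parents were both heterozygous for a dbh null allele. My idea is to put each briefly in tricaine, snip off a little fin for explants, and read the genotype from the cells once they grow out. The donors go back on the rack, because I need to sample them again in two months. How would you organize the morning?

Adult dbh−/− zebrafish often die after the customary 0.16 mg/ml tricaine, yet survive 0.08 mg/ml. About seven of your donors should be homozygous, and you cannot recognize them, so give all 28 the half dose. Combine 4 ml of buffered 4 mg/ml stock with 196 ml of system water. Expect slower induction, and snip once each fish ignores a gentle pinch while breathing regularly. Lowering the dose only after a death would already have cost you a donor. This value comes from one laboratory's experience, so record recovery against eventual genotype.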